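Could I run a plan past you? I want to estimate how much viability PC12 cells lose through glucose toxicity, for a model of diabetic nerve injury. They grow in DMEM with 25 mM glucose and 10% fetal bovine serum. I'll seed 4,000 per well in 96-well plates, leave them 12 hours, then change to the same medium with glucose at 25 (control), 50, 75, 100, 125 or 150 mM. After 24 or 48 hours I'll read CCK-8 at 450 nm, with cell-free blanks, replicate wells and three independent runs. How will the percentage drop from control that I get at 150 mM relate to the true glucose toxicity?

The thing I'd look at first is what else changes with the glucose. A standard viability dose response suits compounds active at micromolar levels, where the solute leaves the medium physically unchanged. Your top dose adds 125 mM, taking the medium from roughly 330 to roughly 455 mOsm/kg. An abrupt rise of nearly 40% shrinks mammalian cells, slows division and can trigger apoptosis. For this to be negligible, PC12 cells would have to tolerate it almost completely for one or two days, which is unlikely. They can adapt partly, but cell-free blanks and the 25 mM control cannot correct for what remains.

CCK-8 also relies on dye reduction tracking living cell number. Your controls keep dividing, so osmotic growth arrest will look like lost viability. With a doubling time of roughly two days, halving the growth rate would lower the 48-hour signal by about 30% without killing any cells.

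Your drop at 150 mM will therefore most likely overestimate glucose-specific toxicity, with a substantial share, possibly most, coming from osmotic stress. The exact share needs measuring. Add a matched control at each dose, using 25 mM glucose plus 125 mM mannitol for the highest, or L-glucose in place of mannitol, and check the osmolalities. The extra drop in glucose relative to its matched control is your estimate of the specific effect. Add a live/dead count if you want to describe that as cell death.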